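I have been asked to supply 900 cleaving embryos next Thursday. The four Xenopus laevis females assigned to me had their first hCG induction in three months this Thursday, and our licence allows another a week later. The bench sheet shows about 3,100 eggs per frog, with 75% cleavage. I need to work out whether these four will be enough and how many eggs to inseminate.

My instinct is to expect smaller clutches, but the ovary holds oocytes at every stage, so I should get roughly 3,100 each again. Fertilisability is what may slip. I'll budget on about two-thirds of this week's cleavage: 0.65 × 0.75 is roughly 0.49. That means inseminating 900 / 0.49, or about 1,850 eggs, where the old rate would suggest 1,200. Four frogs should cover that comfortably. The drop is less certain than the repeat yield, so I'll score each clutch early and fertilise more if needed.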